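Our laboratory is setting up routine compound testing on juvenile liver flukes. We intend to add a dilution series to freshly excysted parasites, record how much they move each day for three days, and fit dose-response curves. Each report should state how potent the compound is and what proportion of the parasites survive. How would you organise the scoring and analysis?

The customary shortcut is to count every motionless fluke as dead, which overstates killing whenever a compound paralyses. Juveniles can remain viable for days without a twitch, even at about a thousandfold the motility IC50. Neither a low IC50 nor total stillness estimates mortality, so give your reports two separate readouts.

For potency, compare movement with solvent controls at each time point through 72 hours, and call the result motility inhibition.

For survival, take the same parasites straight from their last reading through three rinses of phosphate-buffered saline at 37°C. Stain for 20 minutes in the dark at that temperature, using fluorescein diacetate at 0.5 µg/mL and propidium iodide at 4 µg/mL. Image both colours. Accept the run if solvent controls are green and a killing control is red, for example susceptible juveniles after 72 hours in 40 µM triclabendazole. Divide green-only parasites by all those examined and multiply by 100, reporting counts, replicates and doubtful individuals.

Any plate left unstained gets "survival not determined".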